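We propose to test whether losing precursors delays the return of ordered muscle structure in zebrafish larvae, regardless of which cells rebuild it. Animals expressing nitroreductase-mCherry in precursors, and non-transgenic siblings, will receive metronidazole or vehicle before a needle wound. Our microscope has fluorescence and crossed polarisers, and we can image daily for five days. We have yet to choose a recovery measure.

Killing labelled cells beside damaged tissue raises the possibility of their marker turning up in the wrong place. That misleads whenever the marker is read as evidence of origin. In this preparation, injured fibres can become briefly red without fusion, probably by taking in mCherry from dying precursors, and a lineage count would have to exclude them.

It may well happen in your larvae, but you ask only when ordered structure returns. The standard measure is birefringence, the brightness of aligned contractile filaments between crossed polarisers, and borrowed mCherry cannot supply that alignment. Use it as usual. Keep orientation and illumination constant, divide the wounded myotome's brightness by that of an intact neighbour, and compare the five-day recovery curves across groups.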